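A protein's jobs often share parts, so a mutation meant to cancel one may cancel two, making the first look more important than it is.

Take TDP43, which forms droplets and helps to splice RNA. Swapping out the aromatic amino acids in its floppy segments harms both, suggesting that splicing needs droplets. But two of those amino acids support splicing separately, and a more restrained swap prevents droplets while leaving splicing largely intact.

Or take YAP, which switches on genes with the help of partners. A mutation used to detach one partner, TEAD, also loosens another, SRF. In mammary cells it abolishes responses that removing TEAD actually strengthens, so the mutant points to the wrong partner.

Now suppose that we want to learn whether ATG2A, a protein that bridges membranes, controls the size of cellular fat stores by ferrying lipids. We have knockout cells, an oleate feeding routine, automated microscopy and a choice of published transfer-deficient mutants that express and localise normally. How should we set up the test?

Ferrying is the intended target, like droplets or TEAD binding. The potential bystander is tethering, the holding together of two surfaces. If a mutant loses both, abnormal fat stores would be put down to ferrying alone.

Preliminary test-tube evidence indicates that several such ATG2A mutants do tether poorly. Being plentiful and in the right place is no guarantee against this, so choose the mutant by measurement. Compare purified candidates with normal protein for their ability to catch fluorescent vesicles on membrane-coated beads, using graded doses, a protein-free control and lipids suited to the question. Take forward one that still tethers but cannot transfer. If none qualifies, report that failed rescue cannot distinguish the two activities.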